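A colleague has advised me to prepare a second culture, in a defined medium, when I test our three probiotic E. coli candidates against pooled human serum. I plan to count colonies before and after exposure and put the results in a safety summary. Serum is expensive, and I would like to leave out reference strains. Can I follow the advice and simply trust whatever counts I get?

You can rely on the advice to add M9 glucose, but you need a reference strain before you trust any killing. E. coli Nissle 1917 is highly susceptible to human serum when it comes from LB. When it comes from M9 glucose, it increases dozens of times over in three hours. Uncultured Nissle from the feces of mice carrying only that strain resists serum too. The size of the medium's effect varies among strains, so your candidates may or may not follow suit, and their deaths alone cannot show that your run was able to reveal resistance.

1. Grow all three candidates and Nissle in LB and, separately, in M9 containing 0.5% glucose and 1 mM thiamine. Shake them at 37 °C for 24 hours.
2. Wash each culture in PBS and bring it to 2 × 10⁷ cells/mL.
3. Add 25 µL of cells to 75 µL of pooled human serum, and plate a sample at once.
4. Incubate at 37 °C without shaking, and plate again at three hours.
5. Divide each final count by its starting count. Report the full ratio, so that multiplication is visible as well as death.
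6. Read Nissle first. It should be killed after LB and multiply after M9. If it does not, check the serum activity, the inoculum and the medium, and then repeat the run.
7. Once Nissle behaves correctly, read the candidates. Flag any that survives after either medium as potentially serum resistant, even if its LB culture is wiped out. Describe one that dies after both as sensitive under those two conditions.

The two Nissle reactions cost only 150 µL of serum per replicate, and they are what makes a sensitive result believable. Keep both in every run.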